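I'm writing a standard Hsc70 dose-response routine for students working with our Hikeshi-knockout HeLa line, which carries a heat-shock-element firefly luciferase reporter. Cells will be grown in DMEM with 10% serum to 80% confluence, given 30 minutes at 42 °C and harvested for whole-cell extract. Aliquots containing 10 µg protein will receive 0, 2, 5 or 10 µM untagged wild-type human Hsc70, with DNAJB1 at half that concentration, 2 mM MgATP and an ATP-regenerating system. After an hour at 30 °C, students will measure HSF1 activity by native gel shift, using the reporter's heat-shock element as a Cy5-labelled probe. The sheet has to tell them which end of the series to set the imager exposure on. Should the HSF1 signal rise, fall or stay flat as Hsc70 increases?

Heat shock should convert much of the cells' HSF1 into DNA-binding trimers. Hikeshi carries Hsp70 family proteins into the nucleus during heat stress, so its absence might seem to prevent added Hsc70 from acting. Whole-cell extraction removes that barrier, however, and the chaperone can reach HSF1 directly. The knockout gives no reason to expect a flat response.

The extract brings its own chaperones, but probably too little to saturate the effect. Assuming a 20 µL reaction and Hsc70 at a typical 1% of protein, the endogenous contribution is about 0.07 µM, far below the lowest addition. The added protein is wild type, its J-domain partner rises in proportion, and ATP is regenerated, so cycling should continue through the hour. Under these conditions Hsc70 and DNAJB1 take HSF1 trimers apart, yielding monomers that bind the element poorly. Incubation at 30 °C should cause little fresh heat activation.

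Chaperones could also rescue some aggregated HSF1 and increase binding, but a short, moderate shock should leave mainly soluble active trimers, and rescued molecules would face the same disassembly. Hsc70 may refold heat-damaged luciferase in the extract, which could raise a luminescence reading, but luciferase contributes nothing to Cy5 fluorescence. Any reporter DNA carried over should be negligible beside the probe.

On the gel, Hsc70 bound to surviving trimers might retard or broaden the shifted band, but would not add label to it. Probe that is no longer bound will run with the free probe at the bottom, which is not the band being measured.

The HSF1 signal should therefore fall as Hsc70 increases. Confidence in the direction is high, although the steepness is uncertain and the upper doses may reach a common floor. The sheet should tell students to set the exposure on the shifted HSF1 band in the 0 µM lane, comfortably below saturation, and use that setting for the whole series.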